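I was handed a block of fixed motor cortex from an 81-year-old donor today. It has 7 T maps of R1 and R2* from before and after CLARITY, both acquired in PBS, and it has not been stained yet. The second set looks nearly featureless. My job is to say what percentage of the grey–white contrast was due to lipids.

Relaxation rates depend on concentration, and SDS-cleared tissue can reach three times its starting volume. My featureless maps could therefore conceal diluted nonlipid contrast, since PBS does not restore size.

Before staining, I'll soak the block in 47.5% 2,2′-thiodiethanol until volume and rates settle, check that it is near its original size, and scan again. For each rate, I'll give the fraction of the white-minus-grey difference lost in each medium. Some contrast may return, though support for that is only qualitative. Solvent effects and iron loss mean I can't label either fraction purely lipid.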